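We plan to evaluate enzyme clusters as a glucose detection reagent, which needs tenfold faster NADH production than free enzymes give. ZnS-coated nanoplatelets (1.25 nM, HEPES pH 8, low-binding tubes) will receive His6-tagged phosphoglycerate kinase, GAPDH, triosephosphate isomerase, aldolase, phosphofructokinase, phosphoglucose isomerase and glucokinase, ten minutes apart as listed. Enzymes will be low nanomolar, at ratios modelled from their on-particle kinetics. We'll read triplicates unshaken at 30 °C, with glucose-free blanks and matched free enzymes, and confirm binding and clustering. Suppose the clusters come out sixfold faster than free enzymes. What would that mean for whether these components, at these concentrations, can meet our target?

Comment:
Sixfold would leave us needing about 1.7 times more, so we have to decide whether it measures the limit of these components or just one preparation of them. The readout seems sound. Glucose-free blanks cover background NADH formation, matched free enzymes provide the right denominator, and leaving the plate unshaken preserves the local intermediate concentrations that clusters depend on.

Poor enzyme balance could hold the rate down, but our ratios already come from on-particle kinetics, which account for activity gained or lost on binding. Phosphoglycerate kinase is also present to pull the unfavourable GAPDH step forward. Failed assembly is similarly unconvincing as an explanation, since His6 tags bind ZnS well at pH 8, the tubes limit losses, and we will confirm binding and clustering.

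Those checks do not tell us which enzymes end up beside which. His6 attachment is tight and exchanges slowly, and oligomeric enzymes carry several tags that can bridge platelets. Clusters will therefore start forming while we are still adding proteins, and ten-minute gaps give each stage time to become fixed. Tetrameric GAPDH goes in second and could gather the platelets before the upstream enzymes arrive, leaving glucokinase whatever surface remains at the end. That history can affect cluster size, access to active sites and how often an intermediate escapes into solution. Our ratio model captures none of it, and we would have sampled only reverse pathway order. Another sequence could do better or worse, and a 1.7-fold change is plausible, although labs report mixed results on whether addition order changes flux.

We would read sixfold as a shortfall for this assembly order, leaving open whether the same components at the same concentrations can reach tenfold. We are quite sure it would not establish a ceiling, though far less sure that reordering will close the gap. To limit the risk of discarding a workable reagent, we will compare forward order and premixed enzymes against the listed sequence, with equal total assembly time, before judging feasibility.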